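How can something real fail a test of its existence? Brain-imaging software keeps only sufficiently bright parts of a scan. When EEG equipment dims a patch of cortex, the software discards it as lying outside the brain, and any activity there goes unreported.

Similarly, biochemists may require two proteins each to pull the other out of an extract. True partners often manage only one direction, possibly because complexes loosen during capture. Both tests demand something that real cases can lack.

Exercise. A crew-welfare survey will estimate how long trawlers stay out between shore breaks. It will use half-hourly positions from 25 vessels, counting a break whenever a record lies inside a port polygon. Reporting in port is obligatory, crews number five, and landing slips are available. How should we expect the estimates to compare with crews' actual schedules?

Solution. Each break must produce one specific observation, so breaks without it will be denied. The port record is our brightness or reciprocal capture, and silent visits are the rejected real cases. Expect too few breaks and some exaggerated spells at sea.

Obligatory reporting can leave roughly 12% of trips without a port record at one end. Marking gaps restores no breaks. Instead, infer calls from inbound and outbound tracks whose gap exceeds the travel time to port and back, using thresholds fitted to each port. Verify them with landing slips, then start and end each break at the estimated docking and sailing times.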